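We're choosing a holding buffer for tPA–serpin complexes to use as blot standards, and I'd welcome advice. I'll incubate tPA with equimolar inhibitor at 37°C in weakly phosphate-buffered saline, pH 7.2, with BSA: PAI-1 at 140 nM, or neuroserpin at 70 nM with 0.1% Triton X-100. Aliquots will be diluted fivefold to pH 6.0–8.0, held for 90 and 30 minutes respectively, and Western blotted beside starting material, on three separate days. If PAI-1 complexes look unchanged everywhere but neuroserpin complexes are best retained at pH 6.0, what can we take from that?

Let's begin with what makes the band: antibody binding to serpin that is still covalently joined to tPA, at roughly 110 kDa for intact tPA. Free serpin, cleaved serpin and monomeric BSA all run well below it. If pH offered no protection, we would see similar neuroserpin complex loss in every buffer.

Could Triton create the difference? It might alter neuroserpin's folding or how much complex initially forms, but we compare each aliquot with its own starting material. Every neuroserpin aliquot also carries the same detergent, about 0.02% if the diluent has none. A nonionic detergent does not titrate over this range, so it is unlikely to create a pH trend. It could shift absolute lifetimes, but hardly enough to explain the contrast with PAI-1, whose complexes are characteristically long-lived and here face a hold three times longer.

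Could fresh complex be replacing what decays? Some free reactants may remain, but fivefold dilution initially slows their association about 25-fold, and tPA is less reactive at pH 6.0. Replenishment would therefore tend to favour the higher pH samples, so it is a poor explanation for our result. Slower hydrolysis of the linkage in acid fits much better.

We can take pH 6.0 as the best tested holding condition for neuroserpin complexes, and as a suitable common buffer, since PAI-1 complexes show no detectable loss across the range. That covers 30 and 90 minutes respectively in these formulations. We should keep the Triton in the neuroserpin preparation and denature those standards promptly, because best retained need not mean fully retained.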